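How can a sensible rule throw away the right answer? Maize geneticists tracing a mutation that restores pollen fertility may demand it in every fertile descendant. But new restoring mutations arise elsewhere, and each cross selects them. One plant that is fertile for another reason then eliminates the correct gene.

Biochemists cataloguing algal fat droplets may demand that a protein be enriched over control fractions. In crude preparations a real coat protein can fail, possibly because some is shed into the controls. Both rules insist on something that true cases need not have.

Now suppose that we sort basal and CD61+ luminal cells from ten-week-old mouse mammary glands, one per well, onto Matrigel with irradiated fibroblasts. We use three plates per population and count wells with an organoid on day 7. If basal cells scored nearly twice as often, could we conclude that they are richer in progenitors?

Notice that a founder counts only if its descendants grow big enough to see. Such a requirement loses the modest performers and flatters whichever group has fewest. Visibility is our enrichment cutoff, and the small luminal clone is our discarded coat protein. Here, inspection finds most productive basal wells but only about half the luminal ones. Equal frequencies could give exactly that result, so the conclusion would not follow.

We have to ask the wells what they contain. Harvest each separately, including those that look empty, and replate in an adherent colony assay with irradiated fibroblasts, 5% oxygen and 10 µM Y-27632. Count epithelial colonies after 6–7 days. Then report two separate quantities, the fraction of wells yielding any colonies and the colony output per positive clone.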